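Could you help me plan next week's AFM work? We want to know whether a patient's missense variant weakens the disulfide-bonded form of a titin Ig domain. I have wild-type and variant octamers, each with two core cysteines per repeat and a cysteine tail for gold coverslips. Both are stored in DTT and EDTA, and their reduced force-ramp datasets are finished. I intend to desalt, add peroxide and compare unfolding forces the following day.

Include copper, or you risk comparing two mostly reduced proteins. Core cysteines can withstand days of plain peroxide.

Remove the DTT and EDTA completely, then give both octamers 1 mM CuCl₂ with 0.3% peroxide overnight. Test refrigerated and room-temperature portions, since either protein might need warming. In the morning, recover the tail thiols with 20 mM TCEP on ice for 30–60 minutes, which well-buried disulfides tolerate, and run a sizing column.

These conditions may not transfer to your variant, so verify that short steps predominate, and compare forces for those events.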